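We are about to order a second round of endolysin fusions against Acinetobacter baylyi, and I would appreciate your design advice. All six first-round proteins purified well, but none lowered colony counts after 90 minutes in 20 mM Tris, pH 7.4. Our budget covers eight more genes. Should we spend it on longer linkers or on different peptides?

Hold the order, because you may already have a working design. Even salt-free Tris at pH 7.4 can conceal killing that emerges in another buffer or at slightly higher pH. Retest all six in 20 mM Tris and HEPES, each adjusted to pH 7.4 and 8.0 at 37°C. Neutralize and plate after 0, 1, 3, 6 and 12 hours, scoring log10(control CFU/treated CFU) against matched, surviving storage-buffer controls. How often this rescues a fusion is unknown, but your counts will show which proteins actually need redesigning.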